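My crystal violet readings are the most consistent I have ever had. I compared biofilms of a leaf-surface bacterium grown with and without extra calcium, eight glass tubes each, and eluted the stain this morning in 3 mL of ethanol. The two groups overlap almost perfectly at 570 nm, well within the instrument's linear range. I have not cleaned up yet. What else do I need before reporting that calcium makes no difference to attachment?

The natural next move is an equivalence test, perhaps with more replicates. Neither can detect dye that never reached the cuvette. If calcium-grown layers hold stain more tightly, they could have bound more while releasing the same amount. So far, you can say only that ethanol-extractable dye did not detectably differ.

Keep those tubes, because retention is too little studied to predict for your system.

1. Drain them and compare their color over white paper.
2. Regardless of appearance, elute each for an hour in 3 mL of 10% (v/v) acetic acid. Read at 570 nm against that solvent, repeating for both groups if color lingers.
3. Run cell-free tubes with and without calcium as blanks, and make a standard curve in each solvent.
4. Multiply each blank-corrected absorbance by its dilution factor and volume, then divide by the matching slope. Add the resulting masses for each tube.

Show both fractions. Call staining unchanged only if the confidence interval for the difference in totals rules out any effect you would consider meaningful.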